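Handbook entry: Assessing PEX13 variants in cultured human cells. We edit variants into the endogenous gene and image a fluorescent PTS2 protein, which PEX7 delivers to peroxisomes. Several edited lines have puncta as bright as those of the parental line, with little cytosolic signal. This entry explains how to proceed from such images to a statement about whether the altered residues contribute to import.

Retest each normal-looking variant with PEX7 lowered to a level that still supports import in parental cells. PEX7 is reused, and spare or newly made copies can keep cargo moving even when reuse fails.

1. Prepare parental and variant lines with native and adjustable PEX7, for example by using a titratable promoter. Include a PEX7 knockout. It defines failed import but cannot reveal spare capacity.

2. Give all lines PTS2 and PTS1 reporters. PTS1 cargo travels without PEX7, so it reveals general peroxisome damage.

3. Titrate PEX7 downward, treating controls identically. Try about a tenth of the native amount, and raise it if parental import suffers. This calibration matters most, because excess carrier hides defects and too little makes every line fail. The approach rests on largely qualitative evidence for one yeast motif, so establish your own working level.

4. Immunoblot PEX7, confirming that any tag preserves function. Parental and variant levels must be similar, or unequal supply could explain a difference.

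5. Compare peroxisome-to-cytosol fluorescence ratios between lines at each level. A PTS2 gap that opens only at low PEX7, with PTS1 unaffected, reveals a hidden contribution. Loss of both suggests a general defect.

6. Locate PEX7 at native expression, since it can be stuck while cargo looks fine. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total PEX7, checking that these spins recover your peroxisomes. Enrichment in the variant suggests failed return. It should vanish without the coreceptor, the long isoform of PEX5, and largely persist when only PTS1 import is disabled. Only protease protection can show that the pelleted carrier is inside.

7. Report an exposed defect as a requirement when PEX7 is limiting, because depletion alone cannot separate poor entry from poor recycling. With native data only, state that no defect was detected at that level and that a role remains open.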